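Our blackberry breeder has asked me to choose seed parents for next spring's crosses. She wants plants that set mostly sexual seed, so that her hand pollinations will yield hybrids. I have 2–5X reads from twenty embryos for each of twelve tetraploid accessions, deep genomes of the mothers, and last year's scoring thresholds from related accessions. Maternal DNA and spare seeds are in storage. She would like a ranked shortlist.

Most people would apply last year's thresholds and rank the mothers by their share of failing embryos. That could put a largely clonal plant first. Some genotypes disagree with their own DNA at low coverage enough to imitate paternal alleles, even when ploidy, depth and kit match their relatives'. We could spend a season pollinating a plant that returns copies of itself. I need each mother's baseline before I rank her.

1. I will prepare one to three fresh libraries per mother, matching the embryos' protocol and depth, and include known clones and sexual controls. Downsampled deep reads would miss differences between libraries.

2. I will retain confident biallelic SNPs with at least 10–12 reads, thinned to one per kilobase. Each sample gets separate match percentages for maternal homozygous and heterozygous sites, with at least 50 sites behind each.

3. I will plot replicates mother by mother before pooling, and model low scorers separately. This step matters most, because embryos that score like their mother's own DNA give no evidence of a foreign father. A wholly failing family stays unranked until its replicates arrive.

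4. I will fit fifth-percentile quantile regressions to the controls, testing coverage and control type. For groups without known clones, I will lower the heterozygous cutoff by the ordinary replicates' fifth percentile minus the known clones' fifth percentile.

5. I will read two passes as a probable clone, or possibly a selfed unreduced egg, and two failures as outcrossing. Heterozygous failure alone suggests selfing. Homozygous failure alone suggests an outcrossed unreduced egg or a similar father.

6. I will rank by outcrossed fraction, listing the other classes separately and remembering that about 5% of clones fail each cutoff.

7. I will check unusual families and borderline calls against flow cytometric embryo-to-endosperm ratios from the spare seeds. Recalibration can still miss clones, so any disagreement keeps a plant off the shortlist for now.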